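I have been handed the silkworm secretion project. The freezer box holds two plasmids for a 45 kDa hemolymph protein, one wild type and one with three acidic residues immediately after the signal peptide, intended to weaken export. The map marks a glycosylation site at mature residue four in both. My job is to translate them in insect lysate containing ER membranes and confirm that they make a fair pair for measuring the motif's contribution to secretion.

A fair pair should differ in one thing, and the map cannot promise me that. Acidic residues in that gap can stop glycosylation without disturbing cleavage. Wild type may well carry its sugar even with a receptor binding next door during synthesis, so I should watch for the mutant running 2–3 kDa low.

I need asparagine-to-glutamine versions of both plasmids, and a third with cleavage blocked too. I'll compare samples with and without proteinase K and trust only protected bands, since leftover precursor could resemble glycoprotein. I'll run the 17 kDa marker off the gel.

If the mutant lines up with both cleavable glycan-free versions, below wild type, it is cleaved and bare. If it sits above its own glutamine version, it has sugar. If those two standards disagree, the uncleavable one helps me separate charge from failed cleavage.

Other labs see mixed outcomes and some acidic mutants stay glycosylated, so I'll confirm with Endo H. If the sugar is gone, my fair pair becomes the two glutamine versions, provided the motif-intact one still binds and gets secreted.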